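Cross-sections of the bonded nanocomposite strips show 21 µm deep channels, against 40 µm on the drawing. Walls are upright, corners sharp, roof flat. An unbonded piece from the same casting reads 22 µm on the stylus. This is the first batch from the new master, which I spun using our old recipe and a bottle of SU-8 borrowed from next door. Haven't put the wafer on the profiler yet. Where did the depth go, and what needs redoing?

The depth was almost certainly never on the master. The unbonded piece is already 22 µm, so bonding cost a micron at most, and sharp corners with a flat roof argue against slumping. Most likely the borrowed SU-8 is a thinner grade than your recipe assumes.

Check the label and profile the wafer at its centre and edge. If it reads about 22 µm, remake the master and recast, keeping your bonding settings. If the grade matches your old one, ask whether it was diluted, and check the spinner program. Should the wafer read 40 µm, look instead for residue between the ridges of any intermediate copy, or shrinkage from peeling the film before it was dry.

For 40 µm, SU-8 2025 at about 2000 rpm is a good starting point, whereas 2015 gives only about 20 µm at that speed. Take the bake times and exposure dose from the datasheet for the new thickness. If you only have the thin grade, spin two coats, soft baking each, and expose them together. Run a test wafer first, and profile every master before casting.

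Keep the shallow strips for bonding and leak tests, but expect roughly five to seven times the designed flow resistance if the channels are wider than they are deep.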